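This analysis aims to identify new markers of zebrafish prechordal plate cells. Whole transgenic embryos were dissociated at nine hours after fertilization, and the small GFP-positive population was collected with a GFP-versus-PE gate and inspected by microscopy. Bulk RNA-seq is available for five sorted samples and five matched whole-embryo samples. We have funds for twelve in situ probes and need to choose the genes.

We considered whether the head of the enrichment ranking could belong to another organ. That risk arises in larvae with differentiated digestive organs, whose cells can enter a fluorescence gate unnoticed. Their enzyme transcripts are so abundant and exclusive that a small admixture can outrank real markers. Our embryos were collected during gastrulation, long before an exocrine pancreas exists. That source is absent, so we will select from the top in the ordinary way.

1. We will filter out genes with very low counts, normalize the libraries, and test sorted cells against whole embryos, accounting for the pairing.
2. We will retain enriched genes at a false discovery rate below 5% and order them by moderated fold change.
3. We will flag likely dissociation responses, reviewing each gene before exclusion.
4. We will confirm that established markers such as gsc are enriched.
5. We will make probes for the twelve highest-ranked new candidates and stain intact embryos of the same stage.

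No digestive-enzyme pilot or deeper search is planned.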